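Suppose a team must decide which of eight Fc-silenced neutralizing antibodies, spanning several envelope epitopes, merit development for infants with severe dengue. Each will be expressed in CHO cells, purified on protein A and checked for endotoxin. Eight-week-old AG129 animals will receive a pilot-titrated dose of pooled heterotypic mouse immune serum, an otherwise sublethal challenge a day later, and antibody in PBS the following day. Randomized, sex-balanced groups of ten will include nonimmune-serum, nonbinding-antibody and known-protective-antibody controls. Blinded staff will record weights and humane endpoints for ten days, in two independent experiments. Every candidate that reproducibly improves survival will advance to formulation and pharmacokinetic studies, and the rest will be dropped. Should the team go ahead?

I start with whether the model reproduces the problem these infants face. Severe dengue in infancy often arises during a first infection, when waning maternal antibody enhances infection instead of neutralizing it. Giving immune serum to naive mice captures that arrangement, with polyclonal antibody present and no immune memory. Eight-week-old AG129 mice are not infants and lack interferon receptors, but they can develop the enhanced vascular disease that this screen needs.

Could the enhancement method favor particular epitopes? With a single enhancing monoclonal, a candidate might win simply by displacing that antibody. Pooled serum offers a mixture, but is it the mixture an infant carries? Pooling evens out differences among mice, whereas maternal IgG is human, and the two species emphasize different dengue epitopes. If protection depends partly on outcompeting the enhancing antibodies, a candidate could fail against the mouse repertoire and still succeed against the human one. With eight candidates spanning several epitopes, the serum source could decide which survive the screen.

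Titration, blinding and a protective control would not reveal that, and repeating the experiment would reproduce it. I cannot say which candidates would suffer, but dropping them is final.

I would therefore run the same design with heterotypic human convalescent sera from at least two donors, each titrated separately in mice against a nonimmune human serum control, and eliminate candidates only on those results.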